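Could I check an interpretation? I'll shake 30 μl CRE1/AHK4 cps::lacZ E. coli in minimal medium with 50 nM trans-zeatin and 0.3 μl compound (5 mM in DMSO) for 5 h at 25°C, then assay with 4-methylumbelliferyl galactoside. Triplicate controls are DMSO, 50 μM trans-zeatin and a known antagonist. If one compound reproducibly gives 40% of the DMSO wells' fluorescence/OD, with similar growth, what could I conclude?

The compound ends up at about 50 μM, a thousandfold excess over trans-zeatin, in about 1% DMSO. That much solvent could slightly affect the envelope-sensitive Rcs pathway that drives cps::lacZ. However, E. coli generally tolerates it well, and the reference wells contain the same amount, so solvent cannot plausibly explain a 60% difference between them.

This kind of reporter was established with cytokinins, which are small purines that reach the receptor while leaving the optical readout and the downstream machinery largely alone. An unknown compound need not share those properties. It could, for example, absorb the light that excites 4-methylumbelliferone near 365 nm. Losing 60% of the signal would require an effective absorbance of roughly 0.4. At 50 μM over a path of a few millimetres, that demands an extinction coefficient of several tens of thousands per molar per centimetre, and more after dilution with stop solution. A strong chromophore could manage this, but most compounds would not. Adding the compound to a 4-methylumbelliferone standard would reveal it.

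The compound could also inhibit β-galactosidase or the bacterial relay downstream of the receptor. Similar growth argues against general toxicity but does not exclude these more selective effects. Nothing given points to either, although they limit how precisely a single concentration can locate the target.

Provided the high trans-zeatin and known antagonist controls respond properly, the conclusion is that the compound lowers cytokinin-driven reporter output by about 60% without impairing growth, making it a credible candidate CRE1/AHK4 antagonist. The result does not yet establish binding, competition or activity in plants. The most informative next step is a trans-zeatin concentration series with and without the compound. A rightward shift with recovery of the full maximum would support competitive antagonism, whereas persistent suppression would call for testing against receptor-independent lacZ expression.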